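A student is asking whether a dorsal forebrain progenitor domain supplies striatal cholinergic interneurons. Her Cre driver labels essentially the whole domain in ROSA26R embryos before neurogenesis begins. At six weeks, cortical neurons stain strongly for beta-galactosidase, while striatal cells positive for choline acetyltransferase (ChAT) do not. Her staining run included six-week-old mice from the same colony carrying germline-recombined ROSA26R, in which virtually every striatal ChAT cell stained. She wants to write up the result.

The expected number of labeled cholinergic neurons is the product of three quantities:

L = D × p × q.

Here D is the number descended from the domain, p is the fraction of those inheriting a recombined reporter, and q is the fraction of recombined cells that stain. Reading L as D goes wrong when p or q is small.

Weak or late Cre lowers p, and this is the first thing to consider. Her domain is almost fully labeled before it makes neurons, so p is close to one.

A reporter that goes undetected in descendants lowers q. Although ROSA26R can label most adult forebrain neurons, experience is mixed across labs, and there are qualitative signs of unexplained omissions in Fgf8-CreER and Fgf17-CreER lineages. Anyone relying on a blank should therefore check q in their own cells, usually against a neuronal reporter such as Tau-lox-STOP-lox-mGFP-IRES-nLacZ.

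Her germline-recombined animals already provide that check. Every cell in them carries the activated allele, so the stained fraction of ChAT cells measures q directly, in the right subtype at the right age. It too is close to one. Thus L approximates D, and she can proceed with one reporter.

1. Sample matched levels throughout the striatum in each animal, scoring experimental and control sections by the same criteria.

2. Count ChAT-positive cells and those also positive for beta-galactosidase.

3. Divide double-positive cells by ChAT-positive cells to obtain the lineage's labeled share in each animal.

4. Report that share with the number of cells examined, and show the embryonic labeling and germline control.

If the counts bear out her first look, she can state that no contribution was detected with this driver and reporter at six weeks, and conclude that the domain is not an appreciable source of these interneurons.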